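When does an accurate measurement give the wrong amount? The enzyme Sirt4 is often assayed through a by-product released as it strips chemical groups from peptides. Some peptides also provoke that release while remaining unchanged, and a blank without peptide misses the extra. Two processes feed one reading, and one gets all the credit.

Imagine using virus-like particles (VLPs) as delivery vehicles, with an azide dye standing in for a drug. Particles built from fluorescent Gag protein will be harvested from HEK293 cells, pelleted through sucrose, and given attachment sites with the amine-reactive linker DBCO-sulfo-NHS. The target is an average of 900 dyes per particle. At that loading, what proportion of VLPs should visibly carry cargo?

The average records attachment wherever it occurs, and a sum over several destinations overstates delivery to the intended one. Dye on VLPs corresponds to the enzyme's productive reaction. Dye on extracellular vesicles, small membrane sacs in the same pellet, corresponds to its side reaction. Omitting the linker removes both, just as omitting peptide does. Answering "nearly all" would therefore risk advancing a largely empty vehicle.

The analogy cannot supply the size of the error, which is a fact about these particles: expect only about 5% of VLPs to be detectably loaded, although the rest may carry tens of dyes. Vesicles from the very same cells can take nearly everything, probably because they offer more or different surface proteins.

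To check, count the vesicles. If they form a quarter of the particles, 3,600 dyes apiece would explain the whole average. See whether vesicles from matched mock-transfected cultures reach that level under the same conditions, and image Gag and dye together. If both tests point to vesicles, consider making them the delivery vehicle.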